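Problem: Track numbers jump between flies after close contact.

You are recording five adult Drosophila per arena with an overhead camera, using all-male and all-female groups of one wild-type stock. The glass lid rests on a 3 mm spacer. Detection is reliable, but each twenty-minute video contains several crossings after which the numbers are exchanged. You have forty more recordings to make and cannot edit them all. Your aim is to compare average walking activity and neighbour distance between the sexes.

The common fix is a thinner spacer, but this changes the behaviour being measured. Flies still walk under a 2 mm lid, yet their paths bend more and they spend longer moving in the centre. Female locomotion is affected more, probably because females are bigger, so matching arenas do not guarantee a fair comparison. A compromise of 2.5 mm is untested.

Leave the 3 mm spacer in place. Calculate each metric for every track, average across the five flies, and enter one value per video in your statistics. A swap merely reassigns movement among flies of the same sex, stock and treatment, so the mean largely survives. Hand-correct a few recordings and compare their means before and after to verify this. Mixed groups or questions about individuals would still need correction.

Next, plot occupancy against distance from the wall and split the arena where the wall peak ends. Report both zones, because pooling can conceal changes in central activity and spacing.

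Support for 3 mm is limited, and it may not remove all confinement effects.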